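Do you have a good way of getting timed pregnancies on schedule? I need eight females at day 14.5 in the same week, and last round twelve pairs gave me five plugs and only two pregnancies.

Set up more females, and pair only those in proestrus or estrus. For eight pregnancies I'd start with 35 to 40 females and aim for about 14 plugs over three or four nights, expecting 60 to 80% to hold with good males.

Use proven studs aged three to eight months, housed singly and rested for a few days, and females aged eight to fifteen weeks. Put soiled male bedding in the females' cages three days before pairing to bring their cycles together. Each afternoon, pick those with a swollen, pink, moist vaginal opening and put one or two into each male's cage. Check soon after lights-on, before plugs fall out, and call noon that day E0.5. Pairing Monday through Thursday nights gives E14.5 on Tuesday through Friday two weeks later.

Weigh females on the plug day and again at E8 to E10. A gain of about 2 g or more usually means pregnancy, so you'll know early whether you're short and can reuse the others.

Two pregnancies from five plugs could be chance, but record results by male, replace any that repeatedly plug without siring, and check for light or disturbance at night. If the date can't move and wild-type mice will do, order timed-pregnant females with a couple of spares.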